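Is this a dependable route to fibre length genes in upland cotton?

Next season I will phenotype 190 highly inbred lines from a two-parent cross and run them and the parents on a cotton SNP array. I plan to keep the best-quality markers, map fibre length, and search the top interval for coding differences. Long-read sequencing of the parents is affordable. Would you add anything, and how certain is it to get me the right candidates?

Add a check for a missing segment, because good markers alone cannot rule one out. In homozygous oilseed rape, a SNP can map a trait cleanly although one parent's C05 segment has been replaced by a second A05 copy. Cotton has A and D subgenomes, so look for the equivalent before assuming there are two alleles to compare.

Your rejected markers matter most. Find any adjacent set that fails in one parent and about half the lines, classify lines by its presence despite stray clean calls, and compare fibre length. Then map that parent's long reads, at about tenfold coverage, to the intact parent's assembly without secondary alignments. After dividing by the chromosome average, expect about zero over a replaced segment and two over its homoeologue. Sequence both junctions to fix the borders.

It is not certain to work. The evidence covers one rapeseed replacement on one array, and transfer to cotton is unsettled, as is scoring in lines that remain heterozygous there. Run the check on your homozygous lines. Search for coding differences if calls and depths are normal, and consider both absent and doubled genes if a segment has been replaced.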